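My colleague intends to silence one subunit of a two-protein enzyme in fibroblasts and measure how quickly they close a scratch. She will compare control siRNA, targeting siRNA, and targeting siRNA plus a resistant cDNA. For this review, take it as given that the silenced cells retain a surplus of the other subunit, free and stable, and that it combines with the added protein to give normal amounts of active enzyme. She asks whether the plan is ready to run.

The plan is sound. I would ask for an extra group if there were any question of the added subunit rebuilding the enzyme, because a single subunit can fail to reverse an on-target defect. Cortical neurons depleted of ADAT3, for instance, recover with ADAT3 and ADAT2 together but not with ADAT3 alone. Her fibroblasts, however, have partner to spare and regain normal amounts of active complex from the one cDNA. A partner plasmid would supply nothing they lack. She should run her three groups as written and interpret the rescue normally.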